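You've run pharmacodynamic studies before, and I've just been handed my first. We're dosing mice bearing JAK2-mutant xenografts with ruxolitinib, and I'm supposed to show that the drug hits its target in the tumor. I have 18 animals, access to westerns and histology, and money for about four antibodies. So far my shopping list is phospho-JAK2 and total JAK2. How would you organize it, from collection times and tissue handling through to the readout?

I'd make phospho-STAT5 (Tyr694) your main readout. Ruxolitinib binds active JAK2 and can preserve or increase its activation loop phosphorylation, so phospho-JAK2 can make a working drug look useless. Buy phospho-STAT5 validated for both westerns and paraffin sections, total STAT5, phospho-STAT3 (Tyr705) and total STAT3. Choose rabbit antibodies to avoid mouse IgG background, and check loading with a total protein stain.

Randomize when tumors reach about 200 to 400 mm³ and give one oral dose, typically 60 mg/kg, or your efficacy dose. Collect four treated mice each at 1, 4 and 12 hours, with two vehicle mice per time. Ruxolitinib clears quickly in mice, so expect early suppression followed by recovery.

Phosphorylation decays fast, so harvest one mouse at a time. Snap freeze half the tumor within a minute or two, and fix a 3 mm slice in neutral buffered formalin for 24 hours. Save plasma too, since drug levels can explain a failure to inhibit.

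Homogenize frozen tissue in cold RIPA with phosphatase and protease inhibitors, load 20 to 30 µg, and plot phospho-STAT5 over total for each mouse. On sections, score nuclear staining blind, avoiding necrosis. Before dosing any animals, test the antibodies on your cell line with and without 1 µM ruxolitinib for two hours, and keep those lysates as blot controls.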